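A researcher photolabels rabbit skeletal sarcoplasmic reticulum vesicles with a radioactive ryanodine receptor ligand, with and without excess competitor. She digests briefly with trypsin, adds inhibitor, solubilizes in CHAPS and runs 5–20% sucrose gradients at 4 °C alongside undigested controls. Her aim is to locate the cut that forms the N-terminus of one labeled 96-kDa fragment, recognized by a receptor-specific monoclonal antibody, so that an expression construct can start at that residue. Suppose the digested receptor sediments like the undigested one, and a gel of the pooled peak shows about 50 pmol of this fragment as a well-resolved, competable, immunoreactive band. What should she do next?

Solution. The required information is the identity of the fragment's first residue. Apparent mass and antibody recognition place it only roughly within a subunit of about 5,000 residues, whereas a short N-terminal sequence would locate it exactly. The question is whether Edman degradation of this band would report the right polypeptide.

First consider what else runs near 96 kDa. Sarcoplasmic reticulum preparations are rich in calcium ATPase and can carry glycogen phosphorylase. Radioactivity and antibody staining reveal only the receptor, while a sequencer reads every free amino terminus according to its abundance, so either contaminant could matter in a gel of whole vesicles. Here, however, the nicked receptor still sediments as a tetramer of over two million daltons, far ahead of those solubilized proteins. Pooling that peak has supplied the necessary purification.

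Next, intact sedimentation means that the other receptor fragments travel with the labeled one. They separate in SDS, though, and the band is well resolved. An unnoticed partner of similar abundance would ordinarily show up as two residues per cycle, so the sequencing itself would reveal the ambiguity. Low photolabeling efficiency is also harmless, because labeled and unlabeled copies of the same fragment begin at the same residue, and competition establishes that the labeling is specific.

Finally, there must be enough accessible amino terminus. Trypsin leaves a free amino group, so natural blocking would matter only if the fragment retained the receptor's original start, which nothing here suggests. Even after losing half during transfer and obtaining a modest initial yield, 50 pmol leaves enough for ten to fifteen readable cycles.

She should transfer the fragment from the pooled peak to PVDF, excise the band and submit it for Edman sequencing. This is very likely to give a unique match in rabbit RyR1, immediately after a lysine or arginine. The residue identified in the first cycle is where her construct should start.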